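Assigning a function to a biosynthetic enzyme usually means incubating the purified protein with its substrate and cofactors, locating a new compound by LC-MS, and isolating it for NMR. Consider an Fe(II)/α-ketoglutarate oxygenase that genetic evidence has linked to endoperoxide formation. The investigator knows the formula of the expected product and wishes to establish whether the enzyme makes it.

Such an assay should begin without supplemental iron, using the metal retained during chelator-free purification. Conventional mixtures contain excess Fe(II), which can cleave the peroxide and leave an isomer of unchanged mass. Characterizing that isomer leads to the wrong enzyme function. The supplement, 100 µM FeSO₄, belongs in a parallel reaction. When it replaces a peak with one of equal mass but different retention time, the unsupplemented product is the one to isolate. How often this happens is unknown, and supplementation remains acceptable when both reactions yield the same products.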